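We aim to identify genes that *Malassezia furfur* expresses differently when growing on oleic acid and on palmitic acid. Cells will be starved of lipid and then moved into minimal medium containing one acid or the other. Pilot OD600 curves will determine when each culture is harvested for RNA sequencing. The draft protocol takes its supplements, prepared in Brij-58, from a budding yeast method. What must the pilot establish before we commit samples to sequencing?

The pilot must show that each culture is growing on the acid provided. Brij-58 puts this at risk, because starved *M. furfur* in minimal medium can fail to grow on usable acids in that carrier. This is best established for oleic acid, with little evidence for palmitic acid, and its cause is unknown. We could end up sequencing cells that are not growing and mistaking their state for a response to the acid.

We will therefore supply both acids at 1 mM in 1% Tergitol NP-40, which supports growth with either but not alone. Stocks of 10 mM acid in 10% Tergitol will be warmed, filtered and diluted tenfold, with the palmitic stock rewarmed before use.

The pilot will run for 72 hours at 33°C with hourly readings, matching cell-free blanks, a modified Dixon control and a Tergitol-only control. A rise that merely matches Tergitol alone may reflect carried-over lipid and will not define a harvest time. Microscopy will distinguish cells from palmitic acid aggregates.

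We will sequence only cultures that clearly outgrow the carrier-only control, harvested at comparable stages of active growth.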